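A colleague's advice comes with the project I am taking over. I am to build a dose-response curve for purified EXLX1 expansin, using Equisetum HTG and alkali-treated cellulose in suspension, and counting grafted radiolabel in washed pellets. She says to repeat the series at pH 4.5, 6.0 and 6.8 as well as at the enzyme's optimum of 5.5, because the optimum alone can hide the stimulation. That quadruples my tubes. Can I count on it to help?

Yes, I can. For these two proteins, that set of pH values reveals stimulation that 5.5 alone misses. The effect is strongest at 4.5, moderate at 6–6.8 and insignificant at 5.5. At pH 6, it also grows with expansin dose on both untreated and alkali-treated cellulose, which is just the relationship I'm meant to describe. Collecting my cellulose as a pellet gives me no reason to expect otherwise, whereas a curve made only at the optimum could make good expansin look inactive.

Each series needs its own zero-expansin control, because HTG's unaided rate shifts with pH. I'll include 0.013 mg/mL EXLX1, with doses above and below it, and keep the volume of storage buffer constant. Mock suspensions will let me set the true pH. I'll also choose the HTG amount and incubation time so that even the fastest tubes stay linear, or I could flatten the curves myself.

After subtracting inactivated-enzyme blanks, I'll plot both extra counts and fold stimulation against dose, so that a weak baseline can't flatter one curve. I'm taking her advice and running all four series in triplicate.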